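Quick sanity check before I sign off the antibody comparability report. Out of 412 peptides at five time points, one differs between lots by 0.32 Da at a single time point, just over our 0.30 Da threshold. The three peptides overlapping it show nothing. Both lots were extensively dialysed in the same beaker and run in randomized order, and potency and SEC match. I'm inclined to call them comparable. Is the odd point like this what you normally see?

Yes, that is normal, and I would call the lots comparable. You have made 2,060 comparisons, so an occasional marginal crossing is expected even with identical material. A real structural difference usually appears in overlapping peptides and often at neighboring time points. Yours does neither, the shared dialysis and randomized order deal with the usual sources of bias, and potency and SEC agree.

I wouldn't repeat the experiment. To close it out:

1. Spend a few minutes on the replicate spectra for that point, since a misplaced integration window or an interfering ion can easily account for it. If they look fine, leave the value as it is.
2. Keep the point in the difference plot and the threshold at 0.30 Da. Include the uptake curves for that peptide and its three overlaps, which will answer a reviewer's likely question.
3. If your protocol requires a documented assessment of every crossing, record this reasoning there.

For the report, you could write: "One of 2,060 comparisons marginally exceeded the 0.30 Da threshold (0.32 Da). The difference was not observed at other time points or in three overlapping peptides and is consistent with measurement variability. The HDX-MS data support comparable higher-order structure of the two lots under the conditions tested."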